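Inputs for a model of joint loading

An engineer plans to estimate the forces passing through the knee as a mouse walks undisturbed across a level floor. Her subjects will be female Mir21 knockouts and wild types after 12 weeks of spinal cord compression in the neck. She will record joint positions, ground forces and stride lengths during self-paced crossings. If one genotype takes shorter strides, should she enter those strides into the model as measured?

The load being estimated is the load of self-paced walking, exactly the activity recorded. Short strides mislead when read as low motor capacity: in female mice after 12 weeks of neck compression, Mir21 knockouts have the shorter strides but beat wild types at swimming and at staying on a rotating rod. A knee, however, bears the forces of the steps actually taken, regardless of why they are taken that way. The engineer should enter each animal's measured strides, joint positions and ground forces, and calculate the loads as usual.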